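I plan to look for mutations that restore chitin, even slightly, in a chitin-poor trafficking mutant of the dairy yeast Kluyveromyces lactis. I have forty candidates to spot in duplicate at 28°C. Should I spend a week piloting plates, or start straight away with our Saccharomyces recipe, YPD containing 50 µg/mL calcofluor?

You would be letting a recipe from one system decide whether another responds at all. Where thresholds differ, working systems get recorded as inactive. The membrane-linking complex CORVET, for example, can look dead on vesicles suited to its relative HOPS, because it needs much more of one lipid and the right surrounding mixture.

Your slight suppressors could likewise pass for their resistant parent and be discarded. That happens on your recipe even in Saccharomyces, though for K. lactis it is only a suspicion.

So run the pilot. In Saccharomyces, the answer is synthetic complete medium with 50 µg/mL calcofluor, probably because cells make more chitin on it. Going to 100 µg/mL on YPD can inhibit mutants without extra chitin. Start with the synthetic plates, buffered with 70 mM potassium phosphate at pH 7.0 against precipitation, and dye-free partners. Measure chitin in several candidates to find standards, then choose the lowest dose that distinguishes a modest gain from the parent while sparing trafficking mutants with no gain.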